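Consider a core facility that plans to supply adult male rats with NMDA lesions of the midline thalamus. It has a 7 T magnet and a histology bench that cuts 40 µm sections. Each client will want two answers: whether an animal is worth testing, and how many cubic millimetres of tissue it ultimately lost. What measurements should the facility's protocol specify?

Specify a one-hour T2 scan for the first answer and NeuN staining for the second.

Any serial image gives a volume V = d × ΣA, where A is outlined area and d is spacing. What matters is what A encloses.

NMDA causes early oedema, which appears bright, while vehicle causes almost none. Little or no brightness therefore probably means failure, and reveals it long before histology could. Oedema also reaches tissue that recovers, so V(scan) = k × V(final). Although k averages about five, it varies too much between rats to solve for V(final).

Later, the lesion appears as a NeuN-free zone. Taking every fourth section gives V(final) = 0.16 mm × ΣA. Low-magnification cresyl violet outlines give about half this, possibly because glia stain too, or surviving neurons lose NeuN.

These relationships differ between labs. Establish yours with one-hour and 24-hour scans of initial NMDA and vehicle rats, blind tracing of both stains, and a cutoff tested in subsequent animals. Then release rats on the scan and certify size by NeuN.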